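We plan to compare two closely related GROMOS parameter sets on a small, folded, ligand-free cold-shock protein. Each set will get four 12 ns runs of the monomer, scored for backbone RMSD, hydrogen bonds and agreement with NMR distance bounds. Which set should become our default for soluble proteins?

Write each score as baseline + protein + force field + protein-specific response + run noise. Subtracting force fields within a protein cancels the first two terms. Averaging replicates shrinks the noise, but the protein-specific response remains, and only additional proteins average it down. In such short runs, proteins and even starting velocities move scores more than force fields do.

Therefore compare paired differences on about five diverse proteins in triplicate. If the preference switches between proteins, try more with a mixed-effects model. Adopt a provisional default only if proteins and metrics agree.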